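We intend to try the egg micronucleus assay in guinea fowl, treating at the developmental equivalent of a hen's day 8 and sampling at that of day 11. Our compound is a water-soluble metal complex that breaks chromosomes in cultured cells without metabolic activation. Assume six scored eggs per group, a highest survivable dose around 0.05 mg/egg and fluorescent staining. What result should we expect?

Many people would ask whether the embryo can activate the compound, but yours needs no activation. I would focus on how little of it you can give. Two thresholds compete in any test on living material, one for the signal and one for death, and the signal is visible only if its threshold comes first. At 0.05 mg your embryos may be close to dying while micronuclei are still at background. You could get a positive, but flat counts would not surprise me, and they might persuade you, wrongly, that the cell culture result has no relevance to an intact organism.

My grounds come from chickens, so for guinea fowl this is a suspicion. A hen's egg negative is unreliable when strong toxicity holds the day-8 dose below about 1 mg/egg. Benzo[a]pyrene is missed that way, and potassium dichromate often is. Given once on day 9, they are tolerated at roughly ten times and twice the dose respectively, and both register. The evidence is narrow, and why a day matters is unknown.

Accept a clear positive if you get one. Otherwise, determine the survival limit again at your birds' equivalent of day 9, taking a single application past 0.5 mg/egg. That should tell you whether they gain tolerance too. Resist spreading treatment across three days, since a larger cumulative dose has not been shown to help detection. If the limit moves up, test three or more doses reaching it, alongside solvent and positive controls, and leave the sampling stage where it is.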